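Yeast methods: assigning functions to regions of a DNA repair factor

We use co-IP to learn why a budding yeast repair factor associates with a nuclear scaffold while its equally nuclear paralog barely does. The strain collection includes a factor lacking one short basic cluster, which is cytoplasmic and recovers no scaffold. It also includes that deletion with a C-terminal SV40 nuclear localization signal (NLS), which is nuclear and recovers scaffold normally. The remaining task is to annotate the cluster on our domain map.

The SV40 signal is itself a short basic cluster, much like the one removed. Both versions of the factor that recover scaffold therefore carry such a cluster, and the added one might substitute in binding, even from the C terminus. Mark the binding role as unresolved and proceed as follows.

1. Fit the native cluster to the four-residue classical monopartite NLS core. Importin chiefly needs the basic first, second and fourth residues, which leaves the third available for testing. Bipartite and nonclassical signals need their tolerant positions mapped first.
2. Build two single mutants at the third position, with no added NLS. Use alanine for one and a milder residue for the other, borrowing from the paralog's NLS where possible because that residue already supports import. Avoid an all-alanine cluster, which would need rescuing just as the deletion did.
3. Examine each strain by microscopy. A mutant that has left the nucleus cannot distinguish failed import from failed association.
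4. Immunoprecipitate wild type, the deletion and both mutants together, blotting inputs and bait so that low expression is not mistaken for lost association.
5. Interpret the nuclear mutants. Loss of scaffold implicates the cluster beyond import despite the SV40 rescue. Normal recovery shows only that these changes are tolerated, since the basic residues could have both roles.
6. Rewrite the paralog's own NLS to match the cluster, verify unchanged localization, and test for scaffold recovery. Repeat at every candidate site, because a nearby folded domain can hide the motif. Even a weak gain strengthens the assignment, whereas a negative result carries little weight.

Word the annotation in terms of association. Co-IP does not demonstrate direct contact or a role in repair, and flanking regions may contribute too. Experience with this procedure is limited to overexpressed proteins in heterologous cells, mimicry remains a hypothesis, and the frequency of misleading rescue is unknown. Steps 3 and 4 are how you check it for this pair.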